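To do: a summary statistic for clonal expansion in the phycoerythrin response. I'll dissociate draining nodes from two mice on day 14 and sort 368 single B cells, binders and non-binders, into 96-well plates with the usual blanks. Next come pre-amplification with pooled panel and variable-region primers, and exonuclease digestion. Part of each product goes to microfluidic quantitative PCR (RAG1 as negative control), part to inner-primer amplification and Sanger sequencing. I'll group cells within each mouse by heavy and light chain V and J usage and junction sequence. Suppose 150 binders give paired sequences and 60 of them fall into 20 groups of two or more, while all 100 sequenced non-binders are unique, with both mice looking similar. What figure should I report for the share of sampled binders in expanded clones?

Each sequence starts as RNA in one sorted cell, passes through pre-amplification and is then split and amplified again. Along the way, a stray cell or transferred amplicon could give another well the same sequence and create a false clone. Your 20 groups contain 40 members beyond their first cells, so explaining them this way would take dozens of transfers, each yielding readable heavy and light chains. Transfer into an occupied well more often gives a mixed trace or is outcompeted. It should also affect non-binders handled alongside the binders, yet all 100 are unique. Provided the blanks are clean, contamination is unlikely to account for much of your grouping.

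Other cells get left behind because one chain fails to amplify, or because their relatives were never sorted. Some singletons therefore belong to expanded clones in the node. That limits extrapolation to the whole response, but your statistic explicitly describes the sample. The cells that reach grouping share both chains' gene usage and junctions within one mouse, which is strong evidence of common ancestry.

Report 40%: 60 of 150 binders with paired sequences belonged to expanded clones, defined as two or more sampled cells. Add that these formed 20 clones averaging three cells each, compared with 0 of 100 non-binders, and give each mouse's fraction alongside the pooled figure.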